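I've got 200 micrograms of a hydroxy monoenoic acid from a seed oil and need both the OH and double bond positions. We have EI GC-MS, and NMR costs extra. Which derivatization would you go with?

I'd make the methyl ester TMS ether first, then use DMDS on a second portion to locate the double bond. Each needs only about 20 micrograms, so you can keep over half in reserve and shouldn't need NMR.

Methylate about 60 micrograms in 200 µL of toluene and methanol (4:1), adding TMS-diazomethane until the yellow persists. Use a fume hood, as it is highly toxic by inhalation. After 20 minutes, quench with a little acetic acid and dry under nitrogen. Avoid hot acid or boron trifluoride, which can destroy an allylic alcohol.

Heat a third of the ester with 25 µL each of BSTFA and pyridine at 60 °C for 30 minutes, dilute to about 400 µL with hexane and inject 1 µL splitless. Cleavage beside the silylated carbon gives the OH position. Ricinoleate, for example, gives m/z 187 and 299. The masses also tell you which side holds the double bond.

Treat another third in 50 µL hexane with 100 µL DMDS and 20 µL iodine in ether (60 mg/mL), overnight at 35 to 40 °C. Quench with 5% thiosulfate, extract into hexane, dry thoroughly and silylate. Run the oven to 300 °C and look for two fragments that add up to the molecular mass, 478 for a C18 compound. The fragment carrying the TMS ether often loses 90.

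The main exception is an allylic OH, suggested by one overwhelmingly dominant cleavage ion in the first spectrum. A day with DMDS at room temperature should still give mainly the normal adduct, but leave the OH free and avoid acid hydrolysis afterwards, or you will get mostly isomeric allylic thioethers. Also hydrogenate the last third over platinum oxide and silylate. The saturated product fixes the OH position, and comparison with the original spectrum places the double bond. If DMDS gives a mess for another reason, such as cyclization involving a nearby OH, the pyridylcarbinyl ester TMS ether is a good fallback.

Rehearse on 20 micrograms of methyl ricinoleate first. It is cheap, and may well turn out to match your compound.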